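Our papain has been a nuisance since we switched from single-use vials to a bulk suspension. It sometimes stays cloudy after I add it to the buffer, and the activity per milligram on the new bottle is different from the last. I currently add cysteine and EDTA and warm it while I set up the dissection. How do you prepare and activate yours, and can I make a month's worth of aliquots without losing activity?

I'd keep the suspension at 4 °C and activate it fresh each day. Don't freeze it or store activated aliquots, which lose activity. Refrigerated aliquots of untouched stock are fine for a month.

1. Resuspend thoroughly, since the crystals settle.
2. Dose by units, usually 20 U/mL. Multiply the lot's U/mg by its mg/mL to get the stock concentration.
3. Add it to buffer containing 1 mM fresh cysteine and 0.5 mM EDTA.
4. Warm at 37 °C for 20 to 30 minutes, until clear.
5. Confirm pH is about 7.4, filter, and add DNase I (about 100 U/mL) just before use.

Initial cloudiness is normal. If it persists, remake with fresh cysteine, up to 5 mM, and recheck the pH. For occasional preps, single-use vials remain easier.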